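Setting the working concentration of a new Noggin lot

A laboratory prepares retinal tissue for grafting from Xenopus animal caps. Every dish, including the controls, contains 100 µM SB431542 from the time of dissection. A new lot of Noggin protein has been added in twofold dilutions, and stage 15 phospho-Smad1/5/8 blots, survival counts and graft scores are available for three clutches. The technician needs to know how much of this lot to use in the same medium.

Plot retinal yield against Noggin concentration and choose the lowest concentration on the plateau that leaves caps healthy. Calculate yield as grafts forming retina divided by grafts scored. Confirm potency by dividing each phospho-Smad1/5/8-to-loading ratio by that of caps without Noggin.

Dosing to a plateau misleads when the outcome is to be credited to BMP alone. Noggin can also reduce Activin/Nodal–Smad2 signaling, as truncated type II BMP receptor can at only partial BMP blockade, and this favors retina. Such experiments need both phospho-Smads measured and a dose below the onset of Smad2 suppression, if one exists.

Here, SB431542 already blocks that pathway in every dish. There is no intact Smad2 signal to protect, and dual inhibition serves the purpose, so the ordinary titration stands.

Outcomes vary between laboratories, so confirm the chosen concentration on the next clutch. Transfer beyond frog caps would call for testing with and without SB431542, because lasting exposure to both inhibitors can diminish eye-field expression in adherent human embryonic stem cells.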